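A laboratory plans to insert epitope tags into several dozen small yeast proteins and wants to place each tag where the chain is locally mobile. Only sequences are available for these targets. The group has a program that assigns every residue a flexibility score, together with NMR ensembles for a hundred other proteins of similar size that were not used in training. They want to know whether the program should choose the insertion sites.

The appropriate test follows from how an ensemble arises.

Each NMR model is a structure compatible with the restraints. Models differ locally, but whole segments can also swing as rigid bodies. To isolate the local part, superpose the models in sliding ten-residue windows and define y(i) as residue i's RMSD averaged over all windows containing it.

Helices and strands are held by regular hydrogen bonds and are usually well restrained, whereas loops are freer. Schematically,

y(i) = m(class of i) + e(i),

where m is the typical spread for a secondary structure class and e is the remainder. A program that knows only m will correlate positively with y. Controlling for disorder does not prevent this, because m varies within ordered regions too.

The deciding comparison must therefore be with a rule that knows only the class. Assign helix = 1, strand = 2 and coil = 3 from PSIPRED predictions. Observed classes would give the rule information the program lacks.

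These numbers express only an order, so score each protein by Spearman correlation:

ρ = Pearson(rank of score, rank of y).

Average tied ranks, since the rule has just three values. Score a disorder predictor and DynaMine, as 1 − S², for context.

Proteins differ in difficulty, so pair the results:

d = ρ(program) − ρ(rule).

Report median correlations, median d and a Wilcoxon signed-rank test. Inspect strongly negative cases for disulfides or cofactors.

Because y also reflects sparse restraints, perfect agreement is unrealistic. Estimate a practical upper reference by scoring CABSflex runs from one model per protein. Report the fractions reaching 0.6, roughly very good, and 0.7, excellent. These guides have limited support beyond small proteins.

Prefer the program to simply tagging predicted loops only if d is significantly positive. Even then, it has only ranked local variability, so the tagged proteins still need functional checks.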